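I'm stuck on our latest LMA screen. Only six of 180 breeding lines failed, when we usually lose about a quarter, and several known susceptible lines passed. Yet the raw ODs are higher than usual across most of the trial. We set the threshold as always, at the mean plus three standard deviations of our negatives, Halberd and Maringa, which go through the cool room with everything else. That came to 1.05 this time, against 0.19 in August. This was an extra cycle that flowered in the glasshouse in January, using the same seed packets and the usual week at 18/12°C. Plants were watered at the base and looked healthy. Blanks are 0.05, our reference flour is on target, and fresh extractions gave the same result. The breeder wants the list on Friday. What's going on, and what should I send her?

Halberd and Maringa have probably expressed LMA themselves, inflating the threshold and letting susceptible lines pass. Warm growth followed by a cool shock can amplify LMA and overcome their 7B resistance. This may not hold everywhere, so check:

- Compare glasshouse and cool-room logs with August's, and test any unshocked Halberd and Maringa, which should be low if I'm right.
- Check individual control values, since one or two highs can inflate the standard deviation.
- Assay half-grains from high controls. Similar halves suggest LMA, while high embryo halves indicate sprouting.

If you included lines that normally stay low after shock, such as Hartog and Janz, and they did, recalculate the threshold from them. Provided known susceptibles now fail, send that list as provisional.

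Otherwise, tell her the screen failed its controls, with six lines provisionally susceptible and 174 unclassified. Don't substitute August's 0.19 or discard lines yet, as summer shocks can also change rankings. Offer a repeat, priority lines first, at about 23/15°C with shocked and unshocked pots, adding Hartog and Janz and verifying them each run.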